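When several sources feed one signal, assigning it all to one source overestimates that source. A blank helps only if it contains the others.

Isolated fat cells provide an example. They hold little protein, and albumin from their preparation persists through repeated washes. A protein assay counts both, so the lysate appears richer in cellular protein than it is, and gels are underloaded.

Fluorescent voltage sensors provide another. Sensor inside the cell adds light at one of two measuring wavelengths, probably because its surroundings are acidic, while reporting nothing about surface voltage. Sensor-free control cells lack this contribution and cannot correct it.

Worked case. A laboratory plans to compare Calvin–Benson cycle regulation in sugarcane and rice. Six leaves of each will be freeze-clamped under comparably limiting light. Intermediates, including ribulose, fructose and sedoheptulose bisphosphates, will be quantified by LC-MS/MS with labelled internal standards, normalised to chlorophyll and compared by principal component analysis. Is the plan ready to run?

Each peak is being read as a photosynthetic pool, just as total protein was read as cellular protein. The standards, like sensor-free cells, cannot show what else the sample contributes. Experience points to sedoheptulose bisphosphate (SBP): in cassava and maize, half or more remains unlabelled in ¹³CO₂, indicating inactive SBP or an indistinguishable compound. Sugarcane, a relative of maize, is suspect until checked. Extra signal could separate it from rice and be mistaken for different regulation.

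There is no additive to omit or image region to exclude here, so the plan needs other amendments. Run the analysis with and without SBP, and trust the conclusions common to both. If any claim depends on SBP, label both species with ¹³CO₂ at ambient concentration, sampling from ten seconds to sixty minutes. A wholly active pool should plateau with the other intermediates. If SBP stays well below them, estimate its active amount from the fraction carrying any label, using each species' own value rather than one borrowed from maize.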